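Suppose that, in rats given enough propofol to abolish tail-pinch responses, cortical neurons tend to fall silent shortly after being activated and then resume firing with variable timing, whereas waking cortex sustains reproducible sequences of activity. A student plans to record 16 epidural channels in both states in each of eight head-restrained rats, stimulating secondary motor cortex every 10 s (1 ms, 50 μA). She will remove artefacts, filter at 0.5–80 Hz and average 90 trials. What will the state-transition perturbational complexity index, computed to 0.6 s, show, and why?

The index should be high in wakefulness and markedly lower under propofol. It counts state transitions in the principal components of the averaged response, relative to baseline. Waking cortex produces a reproducible sequence that survives averaging and contributes many transitions. Under propofol, an initial response is followed by silence, and the variably timed recovery largely cancels across 90 trials, leaving few transitions in the rest of the 0.6 s.

Might 50 μA simply be too weak for anaesthetised cortex, so that a stronger pulse would restore an awake-like response? That would require the limitation to be a failure to activate the neurons. Here, however, they fall silent after being activated. More current would recruit more of them into the same silence and enlarge the first wave, without making their recovery reproducible. The index depends mainly on sustained, time-locked structure, so a bigger simple wave would add little.

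The expected result therefore holds: within each rat, complexity should fall under propofol because silence interrupts the reproducible sequence of cortical activity.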